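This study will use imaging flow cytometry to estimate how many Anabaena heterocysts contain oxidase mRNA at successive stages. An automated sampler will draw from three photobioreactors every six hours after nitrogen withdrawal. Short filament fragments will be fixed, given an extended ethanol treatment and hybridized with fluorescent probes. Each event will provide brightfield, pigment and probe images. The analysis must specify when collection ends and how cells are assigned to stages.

Collection will continue through at least 48 hours, even after negative draws. Stopping at the first blank could exclude mature heterocysts, whose labeling can lapse near 24 hours and later resume.

Stage gates will use pigment loss and envelope thickness only, since treating late probe-positive events as new proheterocysts would conceal recovery. We will tabulate positive fractions by stage and draw. Blanks will count as reduced expression only if ribosomal RNA probing confirms access and an independent transcript assay agrees. Because support for the timing is narrow, we will map it in each reactor.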